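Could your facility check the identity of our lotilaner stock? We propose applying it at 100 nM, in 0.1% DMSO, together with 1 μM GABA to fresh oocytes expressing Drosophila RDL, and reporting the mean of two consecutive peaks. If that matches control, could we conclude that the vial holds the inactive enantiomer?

Your mean would treat a newly triggered response as constant. When an effect changes course, later behaviour can erase the early signal. Silenced yeast chromatin, for example, strongly blocks a freshly induced polymerase but eventually leaks, so prolonged exposure conceals most of the protection.

Here the second peak would conceal the first. Under your conditions, active lotilaner initially increases the peak to roughly 130% of control, then reduces the next to roughly 70%. Those average to 100%, so you could discard a good stock.

The sizes rest on limited evidence, so please send a reference sample of inactive enantiomer too. We'll give five 30-second baseline pulses at one-minute intervals, then report each drug pulse individually. The reference should stay within about 10% of control, whereas lotilaner should rise and then fall.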